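## Day 3 dosing can hide a PGE2 enhancer

In mouse small intestinal organoids, melatonin pretreatment on Day 1 of culture enhances the induction of Sca1+ revival stem cells by prostaglandin E2 (PGE2). Pretreatment on Day 3 does not. PGE2 alone works at both ages, so if you let organoids establish before dosing, your positive control can succeed while you miss a real enhancer.

## Why culture age might matter

Melatonin raises the activity of YAP, a regulator of the revival state, when added on Day 1 but not on Day 3. Practical experience is that YAP activity rises spontaneously over roughly the first 72 hours and then falls. One possible explanation is that melatonin sustains existing activity but cannot start it. Alternatively, older organoids may stop sensing melatonin, for example by losing receptors. Choose dosing times by measuring enhancement itself, since YAP staining may not track responsiveness.

## Pretreat on Day 1

Add 500 µM melatonin on Day 1, then stimulate with 500 nM PGE2 and measure the Sca1+ fraction by flow cytometry. Use age-matched controls, because PGE2 alone acts more strongly early. Expect melatonin to reduce budding and growth reversibly, without increasing cell death.

For other candidates, start on Day 1 too, and include melatonin as a reference enhancer. Count a compound as an enhancer when the combination raises Sca1+ cells by more than the two separate effects added together.

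## Retest late negatives

If another compound was tested only late and failed, split one passage and pretreat on Day 1 or Day 3, keeping exposure times equal. At each age, compare vehicle, compound, PGE2, compound plus PGE2, and melatonin plus PGE2. Use three independent cultures.

If only one age gives enhancement, use it; this shows that timing matters, but not why. If both do, use either. If neither does but Day 1 melatonin works, accept the negative for that dose and those ages. If melatonin also fails, troubleshoot the assay.

## When established organoids are the right choice

This timing effect is established for 500 µM melatonin in mouse small intestinal organoids. Do not assume that any time within 72 hours works. Other compounds, lower doses, and human or colonic cultures may have different timing.

Day 3 dosing is appropriate when you only need PGE2 to induce Sca1+ cells or want to know how mature epithelium responds. When searching for PGE2 enhancers, test Day 1 pretreatment before discarding a candidate.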